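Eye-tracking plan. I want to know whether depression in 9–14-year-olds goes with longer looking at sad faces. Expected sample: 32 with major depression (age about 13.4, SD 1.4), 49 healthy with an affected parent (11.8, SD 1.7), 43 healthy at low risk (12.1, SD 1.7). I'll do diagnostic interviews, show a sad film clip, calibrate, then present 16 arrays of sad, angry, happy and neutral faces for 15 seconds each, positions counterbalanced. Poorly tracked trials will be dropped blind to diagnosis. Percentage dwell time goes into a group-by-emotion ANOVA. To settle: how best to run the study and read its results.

The depressed group will be about 1.3 to 1.6 years older than the others, or nearly one standard deviation, so development could in principle contribute to a gaze difference. It would have to change the preference for sad faces specifically, because general improvements in sustained attention apply to all four faces and largely cancel in percentage dwell time.

As a rough estimate, a correlation of 0.2 between age and sad-face dwell would shift the groups apart by under 0.2 standard deviations. This sample has good power only for differences of about 0.65. Producing that through age alone would take a correlation near 0.7, which is implausible for face preference across this span. The ages also overlap substantially, so I can include age and its interaction with emotion in the model and recruit as planned.

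I will keep the film and instructions identical across groups, calibrate after the film, fix the tracking threshold beforehand and report retained trials by group. The main test is the group-by-emotion interaction with a sphericity correction, followed by planned contrasts on sad-face dwell with confidence intervals.

Longer dwell in the depressed group than in both healthy groups would link the bias to current depression. Elevation in the healthy children of affected parents as well would suggest a marker of familial risk, while shorter dwell would suggest avoidance. A clear difference can be reported as an association with depression after sad mood induction.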